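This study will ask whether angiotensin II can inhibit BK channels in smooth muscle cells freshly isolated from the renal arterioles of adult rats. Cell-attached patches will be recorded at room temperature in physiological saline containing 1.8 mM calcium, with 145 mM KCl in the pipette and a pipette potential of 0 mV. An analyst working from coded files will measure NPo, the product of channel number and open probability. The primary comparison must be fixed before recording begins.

The obvious comparison is NPo at rest against NPo after angiotensin II. We will not use it as the test of inhibition, because it shows no detectable change in this preparation, even with patches depolarized in high potassium. The same dose removes about nine tenths of activity when calcium is already held high.

Each recording will therefore contain three periods: baseline, 1 µM ionomycin, and 100 nM angiotensin II in continued ionomycin. The ionophore should raise activity about tenfold. The primary outcome for each patch will be 1 − NPo(third period)/NPo(second period). Resting NPo will be tabulated but will not serve as the denominator.

Control cells will receive vehicle at the matching point on the plateau and will be scored with the same formula. The difference between groups will distinguish inhibition from loss of activity over time.

Ionomycin takes calcium above the peak reached with angiotensin II, which could itself produce or enlarge the effect. We will accordingly report the primary outcome under the heading "BK inhibition at high calcium."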